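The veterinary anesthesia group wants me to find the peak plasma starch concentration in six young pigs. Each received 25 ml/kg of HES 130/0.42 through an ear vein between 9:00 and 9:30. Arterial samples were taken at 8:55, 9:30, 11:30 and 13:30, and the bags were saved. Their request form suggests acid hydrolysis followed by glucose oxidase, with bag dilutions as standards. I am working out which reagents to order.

The 9:30 sample looks fresh, but cleavage and clearance began at 9:00. Most of the rise in hydroxyethyl substitution will already have happened. Glucose oxidase sees only unsubstituted units, so bag standards would give me a low peak.

I will order o-toluidine to measure total glucose and report HES from that. It will probably read 15–30% higher at 9:30 and still at 13:30. That estimate has a slim basis, so I will measure the difference myself.

Samples and bag standards will all be digested in hot alkali, precipitated with ethanol, acid-hydrolyzed, neutralized and assayed both ways. With U as unsubstituted glucose and T as total glucose, substitution is 1 − U/T. The bags should give about 0.42.

My agreement check will be ice-cold 8:55 plasma, spiked from a bag and processed on the spot. I must not use 9:30 to check or rescale either assay. I will test the change in substitution from bag to 9:30 first, and treat the later drift as a separate question.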